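A hasty reader would call the gene therapy vector AAV8 uniform on seeing its filled particles elute as one chromatography peak. Without magnesium, however, particles exposing a normally buried protein segment largely overlap normal ones. Adding enough magnesium reveals them as a later peak.

Mass images of young wheat grain invite a similar mistake. Heavier isotopes of acetylated wall fragments coincide with rare fragments carrying ferulate, exaggerating its abundance until the acetyl groups are enzymatically removed. In each case, an unresolved neighbour swells the total for the species of interest.

Consider this typical request to our facility.

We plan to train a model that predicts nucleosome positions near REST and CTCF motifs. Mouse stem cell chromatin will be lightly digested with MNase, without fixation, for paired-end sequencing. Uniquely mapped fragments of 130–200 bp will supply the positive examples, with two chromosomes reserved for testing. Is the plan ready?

That window is another potentially unresolved peak, with bound regulatory complexes as the neighbours. Occupied sites can produce 122–137 bp fragments, so some positives may be factor footprints. The model could learn that these motifs attract nucleosomes, and the test chromosomes would share the error.

We advise changing the labels first. Here the separation needs no additive, only narrower windows. Experience varies among labs, so check your own plot of length against distance from the motif. Start with 162–188 bp for flanking nucleosomes, drop 138–161 bp even though it includes 147 bp, and hold 122–137 bp as a separate, unassigned class. At CTCF sites it may include fragile nucleosomes, so label it only after factor ChIP in matching cells and H3 ChIP following light and heavier digestion.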